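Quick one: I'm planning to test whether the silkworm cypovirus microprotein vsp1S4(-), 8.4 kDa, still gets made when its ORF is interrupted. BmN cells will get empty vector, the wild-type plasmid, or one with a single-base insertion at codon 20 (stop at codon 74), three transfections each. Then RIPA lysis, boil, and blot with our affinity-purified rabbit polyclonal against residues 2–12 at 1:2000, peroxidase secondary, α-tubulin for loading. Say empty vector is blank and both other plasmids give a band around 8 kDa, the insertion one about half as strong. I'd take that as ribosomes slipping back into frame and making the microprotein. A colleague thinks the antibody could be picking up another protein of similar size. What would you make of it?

The first question is what the insertion plasmid makes without any ribosomal slippage. Translation starts normally, reads the first 19 codons, then continues in the shifted frame until the stop at codon 74. The product has 73 residues and, at roughly 110 Da each, weighs about 8 kDa. It retains residues 2–12, so the antibody should recognise it, and an ordinary gel would not reliably separate it from the 8.4 kDa microprotein.

Half the wild-type intensity is easily explained by the altered protein or its transcript being less stable. Slippage would instead have to restore the frame in about half of the ribosomes, assuming similar stability, which would be exceptionally efficient.

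Cross-reaction with an unrelated cellular protein is much less likely, because the empty-vector lane is blank. Such a protein would have to be induced by both plasmids, match the expected size and bind an affinity-purified peptide antibody.

The band is therefore most likely the ordinary frameshifted product, sharing only its first 19 or so residues with vsp1S4(-). It is expected whether or not slippage occurs, so it provides no evidence that the microprotein is made. A useful test would use an antibody against the wild-type C-terminus, or a C-terminal tag in the original frame, with a start-codon mutant to check for internal initiation. Mass spectrometry identifying original-frame peptides downstream of the insertion, ideally spanning the shift, would give stronger evidence.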